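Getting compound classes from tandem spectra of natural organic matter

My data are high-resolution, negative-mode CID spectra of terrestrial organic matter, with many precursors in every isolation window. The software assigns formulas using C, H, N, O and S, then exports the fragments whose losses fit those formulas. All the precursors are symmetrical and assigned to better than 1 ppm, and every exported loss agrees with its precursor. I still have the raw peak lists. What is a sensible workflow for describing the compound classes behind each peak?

Every exported loss agrees because your software exports only those that agree. The formulas have therefore not been tested. Peak width is m/R, so at m/z 300 and resolving power 300,000, ions within about 1 mDa can merge into one symmetrical peak. Besides isomers, it may hold ions containing P, Cl or F, especially if it was assigned as CHOS.

1. Return to the raw lists, retain unassigned peaks, and recalibrate on losses of CO₂ (43.9898 Da) and H₂O (18.0106 Da).
2. Collect losses from negative-mode reference spectra, ideally thousands, with their formulas and compound classes. Including phosphorus and halogen losses is essential.
3. Within each window, calculate Δm = precursor m/z − product m/z for all singly charged pairs from measured masses. Match at ±0.2 mDa, then adjust to the errors of your standards.
4. Before discarding anything, divide each precursor's matches into those its formula allows and those it forbids. Sulfur losses should fall mostly on CHOS precursors and nitrogen losses mostly on CHNO precursors.
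5. Estimate chance matching with decoy losses and different tolerances. Precursors that hardly fragment should match almost nothing.
6. Where P, Cl or F losses recur above chance, mark the peak as possibly mixed or misassigned and assign it again with those elements. Seek higher resolution or isotopologues, such as ³⁷Cl at +1.9970 Da and about 32% per atom. Finding ³⁴S supports sulfur without excluding other ions.
7. Describe each consistent precursor by the proportions of putative classes among its matches. CO₂ and H₂O losses tell you little here. Compare precursors of similar abundance, because stronger peaks collect more matches.

The evidence for hidden ions is narrow and has not been validated by spiking, so their frequency in your material needs these checks. A match establishes neither parentage nor structure, and a weak or resistant precursor with few matches may still be mixed.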